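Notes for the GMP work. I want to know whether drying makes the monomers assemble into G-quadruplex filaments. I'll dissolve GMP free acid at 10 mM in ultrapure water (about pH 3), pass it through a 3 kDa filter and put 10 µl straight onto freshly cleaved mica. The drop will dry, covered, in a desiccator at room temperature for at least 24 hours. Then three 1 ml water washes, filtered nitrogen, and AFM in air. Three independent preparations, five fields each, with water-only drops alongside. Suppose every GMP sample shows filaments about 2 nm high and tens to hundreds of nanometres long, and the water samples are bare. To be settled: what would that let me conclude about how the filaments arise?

My water drops share the mica, drying, washes and nitrogen with the samples, so bare controls make those unlikely sources of filaments. What they lack is the GMP solution itself. Could the filaments already be in it and simply stick?

For that to explain the result, they would have to pass the filter or re-form quickly afterwards. A GMP monomer is about 0.36 kDa and a quartet about 1.5 kDa. At roughly 0.34 nm per layer, even a 30 nm filament would be around 130 kDa, far above the 3 kDa cutoff. Re-formation is possible in principle, and acidity can favour association, but 10 mM free acid without added potassium or sodium is a poor setting for long stacks, and the filtrate goes straight onto the mica. Evaporation, by contrast, raises the concentration by tens of times or more, into the range where GMP readily assembles. Pre-existing filaments therefore seem unlikely.

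The mica is present in both sample and control, but its effect needn't cancel, since its surface and potassium ions could help organise GMP. That limits my claim to drying on mica. A drop kept wet in a humid chamber and imaged under liquid would show whether surface contact alone contributes, though I expect concentration to be the main driver.

I could reasonably conclude that the filaments assemble from monomers or very small clusters after deposition, most likely as the drop dries. A height of about 2 nm fits stacked G-quartets, allowing for some flattening in air, so I would describe them as consistent with G-quadruplex filaments. Establishing that structure would take spectroscopy or diffraction, and nothing here implies covalent bonds between the monomers. For the assembly question, I would run the plan as written.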